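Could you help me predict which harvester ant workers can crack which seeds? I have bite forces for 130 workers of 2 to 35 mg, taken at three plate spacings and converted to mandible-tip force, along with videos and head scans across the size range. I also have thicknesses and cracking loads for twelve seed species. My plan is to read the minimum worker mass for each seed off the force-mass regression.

Each seed imposes an opening angle, and the strongest angle may change with worker size. A pooled regression or shared force-angle curve could therefore misplace your thresholds, since small workers gaping widely may be near their best.

Build force-angle curves from the scans and fit the optimum separately for each size class, pooling only if the optima agree. Divide each reading by its predicted fraction of peak, and refit against mass. For each seed, multiply predicted peak force by the fraction available at the angle that worker needs, then compare with the cracking load. Evidence for shifting optima is thin, so check your thresholds by offering seeds.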